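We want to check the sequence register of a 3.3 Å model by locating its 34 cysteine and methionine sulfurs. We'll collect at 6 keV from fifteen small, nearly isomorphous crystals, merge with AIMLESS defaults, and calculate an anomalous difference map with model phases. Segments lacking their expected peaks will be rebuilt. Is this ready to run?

You'll be treating the absence of a very faint signal as evidence, after combining many separate measurements. Small mismatches in their scaling can hide such a signal, however often it is measured.

Your peaks come from Bijvoet differences of roughly 1%. Conventional merging can lose these badly enough to defeat a sulfur site search, probably through residual scaling error. Model phases make your task easier, but I suspect that real peaks could still vanish, leading you to rebuild correct segments.

Change the merging step first, since the program can decide whether the sulfurs are detectable. Put all fifteen consistently indexed, unmerged data sets through phenix.scale_and_merge with Friedel mates separate, so that they are scaled locally and weighted for anomalous signal. Calculate maps from both merges, and compare peak heights at sulfurs whose positions are certain. Judge doubtful segments only in a map where those control peaks are clear.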